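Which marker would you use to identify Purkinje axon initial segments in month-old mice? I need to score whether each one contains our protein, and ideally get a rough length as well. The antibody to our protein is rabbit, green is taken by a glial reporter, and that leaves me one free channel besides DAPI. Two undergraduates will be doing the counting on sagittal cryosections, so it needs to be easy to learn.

I would use Kv1.2, detected with a mouse monoclonal such as K14/16. It marks the basket cell pinceau surrounding each Purkinje initial segment, which beginners can recognise more easily than ankyrin-G in the crowded granule layer. Put it in far-red and your protein in red, or swap them if the students need to find segments through the eyepieces. Check that pinceaux are present in every group.

The pinceau won't give you length, so stain adjacent sections for ankyrin-G (mouse clone N106/36).

You can manage without calbindin, because Purkinje cells form an obvious row of large, pale nuclei in DAPI. Cut at 25 to 40 µm, start the antibodies around 1:200 to 1:500, and limit paraformaldehyde postfixation to 1 to 2 hours, since ankyrin-G is sensitive to overfixation. An isotype-specific secondary reduces mouse IgG background.

Collect stacks at 60x with 0.5 µm steps, and give the students these rules:

- Accept pinceaux at the base of a Purkinje soma.
- Select them with your protein's channel hidden, then score the enclosed axon against a fixed threshold.
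- Measure only ankyrin-G segments emerging from a Purkinje soma (typically 15 to 20 µm long) and wholly within the stack, using Fiji's segmented line on a projection. Ignore the thinner granule cell segments.

For length, guinea pig anti-ankyrin-G is better if mouse background persists, and a non-rabbit βIV-spectrin antibody is a good substitute if staining is weak. Calbindin alone won't show where the segment ends.

Have both students score the same 30 segments, blind to group, and settle disagreements before starting. Paraformaldehyde or a weak antibody may cause false negatives unevenly between groups, so recheck any deficit with glyoxal fixation and, ideally, another antibody.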